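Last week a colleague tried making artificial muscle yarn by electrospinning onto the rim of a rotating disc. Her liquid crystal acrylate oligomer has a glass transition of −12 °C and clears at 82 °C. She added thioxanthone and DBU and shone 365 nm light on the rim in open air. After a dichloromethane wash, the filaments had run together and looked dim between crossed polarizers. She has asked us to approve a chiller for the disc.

I would try warming the disc before buying a chiller. Cooling does slow flow, but this oligomer will still be soft on a chilled rim. Only crosslinking fixes its shape and alignment, and cooling slows that too. Moderate heat can let gelation outrun fusion, probably through faster propagation, more mobile reactive ends and weaker oxygen inhibition.

She should bring the rim to about 50 °C with an infrared lamp, safely below her clearing point, and leave the chamber near 26 °C. Reasonable starting settings are 0.4 W/cm² of UV and a rim speed near 8 m/s, with 8–16% thioxanthone and 12–20% DBU by oligomer mass.

The support for heating is qualitative and limited to one chemistry, and chilling is untested, so she should spin heated and unheated yarn from the same solution. After washing both in dichloromethane, she needs electron microscopy for shape and polarized microscopy for alignment, because either can fail alone. She can then confirm the better condition by X-ray scattering and load-free thermal cycling.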